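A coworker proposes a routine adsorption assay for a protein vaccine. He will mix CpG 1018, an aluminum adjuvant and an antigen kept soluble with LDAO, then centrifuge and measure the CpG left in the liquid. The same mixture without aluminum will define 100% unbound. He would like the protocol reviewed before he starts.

Percent bound here comes from two supernatants, and both can lose CpG without adsorbing it. At 0.05% w/v, LDAO itself draws CpG 1018 out of solution, even in clear-looking saline at pH 7.0. His control shares the detergent and so masks that loss. Experience with this varies by lab, which is why he should compare recovery from replicate aluminum-free tubes, with and without LDAO, after his usual incubation and spin in his own buffer. Approve the protocol with that comparison added and LDAO set as low as his antigen can bear.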